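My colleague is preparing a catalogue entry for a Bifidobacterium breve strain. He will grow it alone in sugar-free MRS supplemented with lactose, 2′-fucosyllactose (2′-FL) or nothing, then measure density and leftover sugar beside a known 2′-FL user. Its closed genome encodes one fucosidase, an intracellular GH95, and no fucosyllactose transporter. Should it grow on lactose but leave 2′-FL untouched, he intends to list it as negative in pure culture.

A hasty review would call that negative false because the strain has a fucosidase gene, and would send him through several more broths for nothing.

Media can hide this ability. Clostridium perfringens strains that seem inactive on 2′-FL in Reinforced Clostridial Medium consume it in yeast-Casitone, which is why such negatives need retesting there with a measurement of sugar loss. But a GH95 gene casts suspicion on the medium mainly when the enzyme can reach its substrate, either by being secreted or by having a transporter bring the sugar inside.

His genome information settles both questions. The enzyme stays in the cell, and there is no fucosyllactose transporter to supply it. B. breve strains with that arrangement do not grow alone on 2′-FL, so a negative is just what he should expect. The lactose culture will show that the inoculum and broth support growth, while the known user will show that consumption is detectable.

He should proceed as planned and, with those controls working, enter the pure-culture negative without trying other media.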